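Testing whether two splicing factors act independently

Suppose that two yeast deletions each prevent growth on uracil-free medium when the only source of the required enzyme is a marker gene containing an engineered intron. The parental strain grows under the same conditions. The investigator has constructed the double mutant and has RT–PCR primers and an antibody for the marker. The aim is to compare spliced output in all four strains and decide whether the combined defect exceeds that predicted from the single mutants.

Under a multiplicative model, the expected double-mutant output is A × B, where A and B are the single-mutant outputs as fractions of the parent. Testing this requires a parental signal high enough for two successive reductions to remain measurable.

The reporter used for selection often cannot provide one. Growth responds to amounts of enzyme too small for a blot, so an intron that starves the mutants may yield scarcely any visible product in the parent. All three mutants then read as background, which can be mistaken for evidence of a shared pathway.

Calibrate reporter strength before calculating anything. Prepare introns with graded distances between branchpoint and acceptor, for example 12, 16, 21 and 30 nucleotides, and examine growth, RNA and protein in each strain. Judge them by measured output, since spacing alone is unreliable. Reserve a weak construct for plates. For the interaction test, select an intermediate construct on which the parent is strong, each single mutant is reduced, and the predicted double-mutant signal remains above background. The mutants may well grow with it. Use that one construct for all four strains.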